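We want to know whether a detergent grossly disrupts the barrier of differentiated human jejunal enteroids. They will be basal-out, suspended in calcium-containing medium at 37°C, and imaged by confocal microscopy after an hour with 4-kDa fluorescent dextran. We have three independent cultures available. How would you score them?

Reading leakage from a compartment's contents is risky when something else fills or empties it. In yeast, for example, soluble protein can stay level despite extra release from prion aggregates, because the aggregates recapture it.

The enteroid version involves Lucifer yellow, which can collect in healthy basal-out lumens, probably through the pump BCRP. Reports are mixed, so users of that dye should check their cultures and, if it accumulates, measure retention and EDTA release.

That reversal needs a probe the pump can carry, and dextran is not one. Use ordinary exclusion scoring, which suits the large defects you are seeking. Divide luminal intensity by adjacent bath intensity, set a threshold between untreated and EDTA controls, and compare the fraction of filled lumens across cultures.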